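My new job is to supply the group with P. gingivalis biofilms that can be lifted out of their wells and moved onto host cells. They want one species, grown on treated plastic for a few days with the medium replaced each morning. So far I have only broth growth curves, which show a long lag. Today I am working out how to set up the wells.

Good growth in broth does not guarantee attached biomass. Seeding heavily to beat that lag could actually leave me with less biofilm, or none, whereas an A600 of 0.01 takes hold despite daily feeding. I will dilute my washed stock by a factor equal to its A600 divided by 0.01. The penalty for crowding is not well documented, so I will check densities on either side by crystal violet after rinsing. If the wells turn cloudy but the plastic stays bare, my next attempt gets fewer cells before I consider more.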